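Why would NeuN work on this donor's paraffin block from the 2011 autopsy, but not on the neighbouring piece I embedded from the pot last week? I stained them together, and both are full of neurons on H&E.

Almost certainly it's the extra time in formalin, which some NeuN antibodies tolerate much better than others. The 2011 block stopped fixing when it was embedded, while the piece in the pot has kept cross-linking ever since, possibly in formalin that has turned acidic. The neurons therefore look fine on H&E but no longer bind your antibody. Staining them together rules out a failed run. Poor processing last week is much less likely, unless the block is soft or cut badly.

Check which antibody you used. Abcam's rabbit monoclonal ab177487 can fail by five years in formalin, while the mouse monoclonal ab104224 can still work after twenty, so try that if you haven't. Titrate from 1:5,000, the dilution for floating sections. This may not hold in every lab or in paraffin, so compare it with your current antibody on both blocks.

Also try Tris-EDTA at pH 9 for 20 and 40 minutes at about 97 °C, or use a pressure cooker. Follow with the primary overnight at 4 °C, at your usual concentration and about four times stronger, and use polymer detection. Use well-baked charged slides so the sections survive, and include the 2011 block and a no-primary control. Even partial recovery supports masking, but after this long NeuN may not come back fully.

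If neither change helps, try HuC/D, checking it on both blocks, or use cresyl violet for neuron counts, though it can fade too. For anything quantitative, use the original autopsy blocks wherever possible and match donors for time in formalin, because weak NeuN in stored tissue can easily be mistaken for neuronal loss. Keep this pair of blocks, too, as it's ideal for testing whether other antibodies tolerate long fixation.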